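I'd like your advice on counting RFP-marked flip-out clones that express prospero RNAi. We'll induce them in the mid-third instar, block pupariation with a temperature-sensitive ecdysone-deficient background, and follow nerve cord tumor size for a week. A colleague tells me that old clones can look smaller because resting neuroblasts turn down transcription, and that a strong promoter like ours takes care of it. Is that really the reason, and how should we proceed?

Reduced transcription is a possible explanation, but it has not been demonstrated, so it gives you no grounds for trusting a strong promoter.

What is known comes from late prospero MARCM clones in larvae on sterol-free food. After a week they look quiescent, and many of their neuroblasts are GFP-negative yet Miranda-positive. Your reporter and your developmental block differ, so take that as a reason to test your own animals as follows.

1. Collect induced larvae three and seven days after induction. Collect uninduced siblings too, matched for age, food and holding temperature. You need them because normal neuroblasts also contain Miranda, and appearance cannot establish which cells are clonal.

2. Fix the cords in 4% formaldehyde/PBS for at least five minutes. Stain in 0.5% Triton/PBS with mouse anti-Miranda at 1:50, and detect RFP as you normally would. To assess division, include rabbit anti-phospho-histone H3 at 1:500.

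3. Count Miranda-positive cluster cells with the red channel hidden, then count the red ones. This matters most, since an RFP mask would conceal any unlabelled tumor cells.

4. Compare the counts. Agreement means that RFP will serve. A fall in both calls for tests of death and differentiation. Clusters in uninduced animals call for an independent marker of membership. If induction-specific clusters acquire RFP-negative cells, move to counting by Miranda.

5. If you do move, try sparse induction first, treating each connected group of extra Miranda-positive cells as a clone. Use the controls to exclude normal neuroblasts by position.

6. Give the labelled fraction for each condition and day, dividing RFP-positive cluster neuroblasts by all cluster neuroblasts.

Until you have that comparison, present the red counts as minimum tumor sizes, and conclude that a tumor has shrunk only when its Miranda-positive population has shrunk too.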